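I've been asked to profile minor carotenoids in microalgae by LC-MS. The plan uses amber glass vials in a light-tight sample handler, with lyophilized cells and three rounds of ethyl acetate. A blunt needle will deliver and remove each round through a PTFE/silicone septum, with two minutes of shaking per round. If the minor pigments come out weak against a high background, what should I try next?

Bleaching by light is the obvious fear, but amber glass inside a dark enclosure covers that.

What bothers me is that we shake solvent against a barrier after stabbing it. A coating stops protecting wherever it is torn, and the material underneath can then dissolve into the liquid.

My barrier is the PTFE film, with silicone beneath. With MTBE, this arrangement releases enough polysiloxane to interfere with ionization. Ethyl acetate also swells silicone, so I suspect the same here, though I don't know how much. If so, I could mistake suppressed pigments for poor extraction, and adding more rounds would only damage the septum further.

My next experiment will therefore be cell-free blanks, taken through all three rounds, with the present septa in some vials and plain PTFE discs in others. With MTBE, the discs lower polysiloxanes over a hundredfold. If I'm right, the series spaced 74.019 Da apart should largely vanish here too, and I'll adopt them. Blunt needles can core the discs, so I'll fit a conical side-port one first. Since the punctures won't close, I'll hold vials near 4°C and weigh a few across the longest wait.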